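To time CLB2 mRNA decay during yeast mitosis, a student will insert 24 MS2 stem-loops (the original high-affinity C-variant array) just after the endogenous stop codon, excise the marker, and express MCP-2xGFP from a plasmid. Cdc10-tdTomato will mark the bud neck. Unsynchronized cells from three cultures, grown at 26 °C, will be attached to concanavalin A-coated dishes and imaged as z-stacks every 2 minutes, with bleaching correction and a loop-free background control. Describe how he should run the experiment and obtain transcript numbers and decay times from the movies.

A tagged CLB2 transcript is coated with MCP as it is made, then exported and translated. Late in mitosis it is decapped, and Xrn1 digests it from the 5′ end until it meets the tightly bound array. That obstacle leaves a fluorescent 3′ fragment, which can persist or aggregate after the coding sequence has gone.

To mislead, fragments need only survive for a time comparable to the transcript's lifetime of a few minutes. With 24 original high-affinity loops in yeast, that is likely. Neither bleaching correction nor the loop-free control distinguishes fragments from intact messages, so the planned movies would overcount transcripts and report falsely slow decay.

He should instead insert a degradable, lower-affinity array such as 24×MBSV6 and keep MCP expression low. Two-colour single-molecule FISH against the coding region and loops should confirm that loop-only spots are rare and that counts match untagged cells at each stage.

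He can then image in fresh medium at 26 °C, count cytoplasmic spots in three dimensions across mother and bud, and calibrate brightness against single transcripts. Aligning cells on septin ring splitting and fitting the decline after transcription sites disappear gives decay times, with shorter intervals needed if the fall spans only two or three frames.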